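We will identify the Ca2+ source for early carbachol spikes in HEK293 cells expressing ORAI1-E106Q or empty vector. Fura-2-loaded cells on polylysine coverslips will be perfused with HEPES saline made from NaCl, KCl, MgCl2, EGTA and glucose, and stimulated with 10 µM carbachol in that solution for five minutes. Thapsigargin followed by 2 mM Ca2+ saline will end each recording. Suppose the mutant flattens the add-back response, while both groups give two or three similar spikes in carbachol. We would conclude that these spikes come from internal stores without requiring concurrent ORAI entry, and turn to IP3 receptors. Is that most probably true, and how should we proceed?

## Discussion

The first thing I notice is that the saline contains EGTA and no added calcium. During carbachol there is essentially no extracellular calcium to enter through ORAI or any other channel. Similar spikes in the two groups are therefore expected, and the bath composition carries most of the argument. The flattened add-back response shows that E106Q works, but the mutant has little to block while the spikes occur.

Could entry survive anyway? Contaminating calcium should be bound by EGTA at ordinary concentrations, and continuous perfusion of a monolayer leaves little room for a lasting unchelated pool. ORAI channels can pass sodium when all divalent ions are removed, but magnesium is present, and the pore mutant should suppress that current too. Incomplete dominant-negative inhibition would matter in calcium-containing saline, but hardly here.

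Next I ask whether stores alone can plausibly produce two or three spikes. They can, because SERCA recaptures part of each release, while extrusion across the plasma membrane gradually runs the response down. Carbachol activates endogenous muscarinic receptors in HEK293 cells, which couple through Gq and phospholipase C, so IP3 receptors are the natural route. Prolonged EGTA exposure or chronic ORAI inhibition could lower the starting store content, but that would tend to weaken spikes rather than create a false appearance of release.

The wording of the conclusion also fits the experiment. It concerns these early spikes and concurrent entry, leaving open whether ORAI refills stores or sustains oscillations in normal calcium.

I think the conclusion is very probably true. I would proceed to the IP3 receptors as planned, ideally comparing cells lacking all three isoforms with their parental line under the same protocol, and I would expect the carbachol spikes to disappear while thapsigargin still releases calcium.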